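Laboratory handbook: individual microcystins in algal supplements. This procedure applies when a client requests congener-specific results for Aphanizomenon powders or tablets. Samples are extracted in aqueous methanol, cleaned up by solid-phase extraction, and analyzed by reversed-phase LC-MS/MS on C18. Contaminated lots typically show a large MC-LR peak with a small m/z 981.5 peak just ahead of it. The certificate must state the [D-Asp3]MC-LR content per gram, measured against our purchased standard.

A certificate issued from the usual 135.1 and 213.1 fragments may assign several compounds to one name. Isomers missing an Adda backbone methyl, called dmAdda variants, can accompany MC-LR and coelute with [D-Asp3]MC-LR. Because they produce both generic fragments, an inflated result can have an acceptable retention time and ion ratio.

1. **Set 981.5 → 539.3 as the quantifier and 981.5 → 375.2 as the qualifier.** This is the essential step. These fragments depend on where the methyl is missing, and the dmAdda variants give neither. Include 599.4 as supporting evidence.
2. **Acquire 553.3, 361.2 and 585.3 from that precursor too.** These are the variants' corresponding fragments, displaced by 14 Da. If all three peak under the analyte, record the interference.
3. **Show that the analyte is resolved from [Dha7]MC-LR.** That isomer contributes to the quantifier but lacks the qualifier. It runs approximately with MC-LR, which can mark its position when no standard is available.
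4. **Determine the quantitation limit using the selective transitions.** They are less intense than 135.1, so its limit does not carry over. Increase dwell time or concentrate the extract when signal is inadequate.
5. **Process real product extracts against three calibration curves, for 539.3, 375.2 and 135.1.** Expect the first two answers to match. A higher third answer points to additional isomers. Good recovery from a fortified blank proves nothing here, because the blank lacks them.
6. **Describe any result obtained solely from 135.1 as summed isomers.** That ion cannot support an individual name.

At equal response, relative bias is the amount of interferent divided by the amount of analyte, so a trace matters when the analyte is itself scarce. It matters little for abundant [D-Asp3]MC-LR or total microcystins.

How much of these variants products usually contain is unknown, and their identities have not been confirmed with authentic standards. Verify the transitions on your instrument and the elution order on your column.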